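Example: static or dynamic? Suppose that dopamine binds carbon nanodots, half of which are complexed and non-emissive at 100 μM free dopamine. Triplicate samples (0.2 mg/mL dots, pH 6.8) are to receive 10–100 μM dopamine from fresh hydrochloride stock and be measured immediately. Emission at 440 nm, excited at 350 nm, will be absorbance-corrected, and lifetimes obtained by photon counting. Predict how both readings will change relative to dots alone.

Half complexation at 100 μM gives me an association constant of about 10,000 per molar. Dark complexes contribute no photons, so the decay should come from unaffected free dots. Could collisions shorten it too? With a diffusion-limited rate of roughly 10^10 per molar per second and a lifetime of about 5 ns, 100 μM dopamine adds only 0.5% to the decay rate, which is negligible beside a halving of intensity.

Next I check whether binding depletes the dopamine. If the dots weigh roughly 10 to 20 kDa, they are present at 10 to 20 μM. One-to-one binding would take up about 5 to 10 μM at the top dose, changing the remaining emission only from 50% to about 52%.

I also wonder about added fluorescence. Dopamine absorbs near 280 nm and emits near 320 nm, so 350 nm barely excites it. Oxidation products can emit in the blue, but they would have to rival a much larger pool of dots. Fresh hydrochloride stock is fairly stable, and oxidation at pH 6.8 takes hours to become extensive, so I expect little interference within minutes.

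I therefore predict that corrected emission will fall to roughly 91% of the dots-alone value at 10 μM, 67% at 50 μM and 50% at 100 μM, or slightly higher with depletion. F0/F should rise almost linearly to about 2, while the lifetime stays essentially unchanged and τ0/τ remains near 1. That is static quenching.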